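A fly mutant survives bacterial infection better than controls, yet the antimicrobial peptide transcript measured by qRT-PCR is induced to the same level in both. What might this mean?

My best bet is that the mutant survives through something other than stronger induction of that peptide. It may tolerate the infection better, or control the bacteria by another route. The main possibilities are these:

1. It has greater tolerance, meaning it suffers less damage from the same bacterial load.
2. Another defence is stronger, such as phagocytosis, melanisation or a peptide you didn't measure. Try a panel including Diptericin, Drosocin, Drosomycin and a Bomanin. Add Attacin D, which can reveal excess Imd activity that Diptericin misses six hours into a strong infection. This may not hold for your bacterium, so check it with a pirk mutant, which lacks an Imd inhibitor.
3. The response starts earlier or lasts longer. A single timepoint can miss this, so run a time course, and compare uninfected levels because fold induction can hide a higher baseline.
4. The difference comes from genetic background, Wolbachia or rearing. Match these, and confirm with a second allele or a rescue.

The quickest way to separate them is to plate homogenates of 8 to 12 individual flies per genotype at 0, 6 and 24 hours, adjusting the times to sample before deaths begin. The zero point checks that the doses were equal. Lower loads later indicate better resistance, so pursue the second and third possibilities, while similar loads with better survival suggest tolerance.

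Include sterile wounding controls in the next survival experiment. If loads match, also challenge with heat-killed bacteria and an unrelated stress such as starvation, to see whether the mutant withstands immune activation better or is generally hardier.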